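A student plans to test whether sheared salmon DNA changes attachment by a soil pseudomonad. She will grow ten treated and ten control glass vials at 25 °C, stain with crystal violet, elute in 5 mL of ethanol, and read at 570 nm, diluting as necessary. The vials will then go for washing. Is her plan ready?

Something is thrown away here before the whole has been accounted for. Whenever groups lose different shares to the discard, their comparison shifts. Rinsing salt from separated soil minerals, for example, carries off more carbon from some soils than from others.

Her discard is the vial. Short DNA can make a biofilm hold more dye against ethanol, so her treated group may read low and a real increase may vanish.

The plan needs another step, because even precise, matching ethanol readings cannot establish equal bound dye. She should drain all twenty vials, including those that look clean, and add 5 mL of 10% acetic acid. After one hour she should read this at 570 nm against acetic acid, then compare and report both fractions.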